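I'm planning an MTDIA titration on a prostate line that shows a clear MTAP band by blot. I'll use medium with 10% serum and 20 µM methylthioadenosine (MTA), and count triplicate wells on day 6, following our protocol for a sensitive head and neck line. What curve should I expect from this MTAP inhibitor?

Most people would first worry that MTAP is deleted, but your blot shows that the target is there.

I'd look instead at the inherited stopping time. An effect that develops gradually seems absent to anyone who measures too soon. In cultured cerebellar neurons, a working knockdown can appear ineffective before two weeks, probably because the cells are immature. Your count may similarly precede the effect, so expect a curve that could be flat at low doses and mislabel the line resistant.

Prostate lines like that can show nanomolar IC50s by day 12, even when the positive control responded days earlier. Raising MTAP may buy them time. Treat for at least twelve days, refreshing medium, MTDIA and MTA every 48 hours. Count and replate every four days, normalising to MTA-only wells, and carry on if the IC50 is still dropping. Until then, record a flat curve as unresolved.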